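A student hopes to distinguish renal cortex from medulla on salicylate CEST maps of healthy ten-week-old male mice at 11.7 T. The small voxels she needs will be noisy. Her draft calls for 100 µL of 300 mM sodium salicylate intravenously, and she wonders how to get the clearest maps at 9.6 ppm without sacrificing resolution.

Question 1. Which change to the injection would strengthen her maps?

She should substitute equimolar aspirin DL-lysine, which gives approximately three times as much kidney contrast. Choosing salicylate because aspirin is silent until deacetylated would forfeit that gain.

Question 2. Must she scan later to allow for conversion?

No. Contrast climbs faster with aspirin DL-lysine, and both agents peak at 30–40 minutes. She should image at ±9.6 ppm for about 70 minutes with 3 seconds of 6 µT saturation, subtract the pre-injection asymmetry, and smooth over about 20 images. Smoothing may erase a brief lag between cortex and medulla.

Question 3. What should she check before interpreting regional differences?

The kidney should enhance clearly and peak on schedule while muscle remains level. Stronger contrast does not guarantee that the regions differ, so she should plot each separately. She must also watch for toxicity, as the safety of roughly 240 mg/kg of aspirin is not assured. With those checks in place, she should map with 100 µL of 300 mM aspirin DL-lysine.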